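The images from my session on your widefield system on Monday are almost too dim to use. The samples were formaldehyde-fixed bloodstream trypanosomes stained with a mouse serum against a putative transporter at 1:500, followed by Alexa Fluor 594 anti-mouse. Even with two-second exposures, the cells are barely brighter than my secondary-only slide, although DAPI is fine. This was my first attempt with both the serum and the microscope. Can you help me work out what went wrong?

My best bet is that too little antibody bound, since 1:500 is only a guess for an untested serum. It is quickest to rule out the microscope first, though, because good DAPI doesn't test the red channel. Image a known good red slide, or a drop of your secondary diluted 1:100 under a coverslip, with Monday's settings. If that is bright, concentrate on the staining.

These are the causes I'd consider, likeliest first:

1. The serum may be too dilute. Try 1:50, 1:100 and 1:250 overnight at 4°C in 1% BSA, with the secondary at 1:500 for an hour. Include pre-immune or normal mouse serum at matching dilutions, because background will rise too.
2. The epitope may be inaccessible. It could be inside the cell, beneath the VSG coat or masked by fixation. Chill the cells first and limit formaldehyde to 10 minutes on ice, as warmer fixation may crosslink the coat into a barrier that detergent won't open. Permeabilise with 0.1% Triton X-100 for 10 minutes if you didn't, and compare with cells fixed in methanol at −20°C for 10 minutes.
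3. The red channel may have been set up wrongly. Alexa Fluor 594 suits a Texas Red or mCherry filter set, whereas TRITC is less efficient and Cy5 gives very little. Check that the illumination is turned up, neutral density filters are out and all the light goes to the camera.
4. The protein may be scarce, or the serum poor. A western on bloodstream lysate will help, but warm the sample to 37 to 50°C, as transporters often aggregate when boiled.

In the same run, stain one well with a proven mouse antibody, such as anti-tubulin. A bright result clears the secondary and microscope together, though it doesn't rule out masking by the coat. Use the oil objective with the highest numerical aperture, try 2 × 2 binning, and focus in transmitted light to limit bleaching.

If tubulin is bright but your serum never beats the control serum, endogenous tagging is the best fallback. Keep Monday's raw files, as their metadata may show us which settings were used.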